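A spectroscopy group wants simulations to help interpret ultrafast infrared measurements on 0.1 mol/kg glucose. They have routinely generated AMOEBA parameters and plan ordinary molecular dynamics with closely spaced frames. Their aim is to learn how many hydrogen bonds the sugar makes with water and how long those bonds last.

Routine parameters usually carry hydroxyl oxygen quadrupoles scaled to 0.6–0.7 for small alcohols. Quadrupoles help describe lone pairs, lone pairs govern hydrogen-bond strength, and strength governs bond counts and lifetimes. Scaling therefore loosens all five glucose hydroxyls, leaving hydration 4–6 kcal/mol short of the usual, though uncertain, reference. Compare the parameters with their gas-phase values and divide every reduced quadrupole component by the applied factor before running. Expect about 11 bonds to water. Reserve this choice for dilute samples, because full quadrupoles worsen diffusion in concentrated ones.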